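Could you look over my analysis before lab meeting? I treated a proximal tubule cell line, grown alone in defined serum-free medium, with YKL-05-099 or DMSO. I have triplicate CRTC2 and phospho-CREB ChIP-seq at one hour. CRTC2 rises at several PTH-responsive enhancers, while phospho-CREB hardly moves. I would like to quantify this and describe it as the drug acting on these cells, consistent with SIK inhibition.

Most people would start by dividing treated by vehicle normalized read density at each enhancer, and that is right here. In animals, this drug can raise parathyroid hormone (PTH) and add a hormonal response. Findings vary between labs, so anyone dosing mice should check with serial hormone measurements and an unrelated inhibitor. Your tubule cells grow alone, with no parathyroid tissue to release PTH, so that route is absent. Calculate the ratios, inspect raw counts for low baselines, and report CRTC2 recruitment with steady phospho-CREB as consistent with SIK inhibition.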